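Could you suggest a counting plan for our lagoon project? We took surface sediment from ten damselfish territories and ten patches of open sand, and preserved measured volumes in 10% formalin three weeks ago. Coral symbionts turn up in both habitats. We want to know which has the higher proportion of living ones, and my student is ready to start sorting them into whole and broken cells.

Have your student identify cells by shape but score them with trypan blue. A whole cell may have died well before sampling, so wholeness could mislead your comparison. Your preservative need not prevent staining: after 10% formalin, Symbiodiniaceae fixed alive are reported to remain golden-brown, whereas previously dead ones admit the dye.

With fumes contained, homogenize each sample for roughly five seconds and collect what passes through 120 µm and then 20 µm mesh. Combine three parts filtrate with two parts 0.4% dye for five minutes. Under brightfield at 20×, tally brown and blue symbionts in eight hemocytometer counts. Sediment holds other algae, so confirm at higher power that you are counting round cells of 6–12 µm with a pyrenoid or accumulation body. Compare brown/(brown + blue) between habitats, using one value per patch. Patches without cells have no defined fraction.

This has had little validation. Before starting, confirm that healthy and heat-killed symbionts, fixed and stored like your sediment, come out brown and blue respectively, and that known mixtures read correctly. If they will not separate, report intactness alone.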